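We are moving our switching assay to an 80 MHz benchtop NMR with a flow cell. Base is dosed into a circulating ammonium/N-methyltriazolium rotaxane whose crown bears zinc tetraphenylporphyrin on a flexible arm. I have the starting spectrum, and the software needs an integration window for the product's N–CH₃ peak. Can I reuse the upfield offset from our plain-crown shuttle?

No, start about 0.6 ppm downfield, which is roughly 50 Hz on your instrument. The protonated dication is probably the more tightly folded form, with its porphyrin already shielding the unoccupied triazolium. Shuttling breaks that contact and removes more shielding than the crown adds, so an upfield window would miss the product at any field strength.

The size and mechanism are less certain than the direction. Before fixing the window, record one fully deprotonated spectrum, verify that the triazolium C–H has moved about 1.5 ppm downfield, and locate the methyl there.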